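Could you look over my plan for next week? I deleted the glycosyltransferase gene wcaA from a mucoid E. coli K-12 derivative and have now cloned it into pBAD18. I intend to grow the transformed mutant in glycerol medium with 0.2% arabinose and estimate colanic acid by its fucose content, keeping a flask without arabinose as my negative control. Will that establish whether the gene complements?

Promote your negative control to a primary test. Background expression from pBAD18 may restore colanic acid, whereas 0.2% arabinose could drive it down to deletion levels. I don't know whether wcaA behaves this way, so check directly.

Use the mutant with empty vector as your negative, and add the parent carrying each plasmid. Keep the glycerol medium, run everything with and without arabinose, and harvest at equivalent growth phases. Accept reproducible uninduced rescue even if induction abolishes it. If induced wcaA impairs the parent's output or growth compared with vector alone, disregard failed rescue at that concentration.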